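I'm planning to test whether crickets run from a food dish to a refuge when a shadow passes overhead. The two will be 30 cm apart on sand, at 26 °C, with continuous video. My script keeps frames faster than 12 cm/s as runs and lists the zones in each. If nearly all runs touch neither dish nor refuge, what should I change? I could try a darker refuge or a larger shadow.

Best answer: Look at what the script throws away. It keeps the top of a speed curve, and you then ask that excerpt about the whole journey. Travelers tend to be slowest where they set out and where they stop, so filtering for speed preferentially removes the places they were traveling between.

If a cricket walks off the dish, bolts across the sand and brakes short of cover, its run will contain nothing but sand. Successful escapes would read as aimless scurrying, and you would be redesigning a stimulus that worked. This sort of clipping occurs with rat darts. In crickets it is a suspicion, which the same videos can settle.

Relabel each run together with the path around it, since the fast frames may be only part of the escape. Add about 1 s before and after, and plot the three portions in different colors. Adjust that allowance to where speed settles back to baseline, checking a sample by eye. If clipping is responsible, the added portions should reach the dish first and the refuge last. Make sure that this happens more often than in run-free windows of equal length, matched for cricket, stimulus period and starting zone.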